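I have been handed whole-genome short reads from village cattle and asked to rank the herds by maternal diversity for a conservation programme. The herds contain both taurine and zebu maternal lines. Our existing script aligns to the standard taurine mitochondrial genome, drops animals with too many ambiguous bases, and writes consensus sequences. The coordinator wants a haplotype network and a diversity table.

The ranking depends on which animals survive that filter. Against a taurine reference, zebu mitochondria may pick up spurious mixed and missing sites, even at high depth with strict mapping quality and a 15% threshold. I could discard zebu lines selectively and understate the diversity of mixed herds.

So I will drop nobody until I have remapped. The first alignment gives me a coding-region tree for assigning lineages. I then need a complete, clean reference near the root of each. I will run all animals against both separately, with the same settings, and build each consensus from the matching one.

Only then will I exclude animals whose mixed or missing counts exceed the upper quartile plus 1.5 interquartile ranges, using separate limits if the lineages' distributions differ. The network and table come last.

I cannot assume the size of the bias in cattle, because the evidence is narrow. A rank test between references within each lineage will show whether each fares worse on the other's sequence.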